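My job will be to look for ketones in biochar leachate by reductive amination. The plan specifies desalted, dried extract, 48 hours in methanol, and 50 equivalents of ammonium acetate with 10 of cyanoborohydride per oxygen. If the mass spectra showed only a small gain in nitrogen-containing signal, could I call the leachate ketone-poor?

Ash salts shouldn't be suppressing the signal, as the extract is desalted.

I am less comfortable resting a negative on one severe treatment. Overdoing a step can shrink its yield and mimic underdoing it. People isolating nuclei from frozen shrimp gland can mistake low yields for incomplete release, when their detergent is probably destroying nuclei already freed.

My reagent excess could similarly depress labeling, though I can't assume that it destroys anything. I might call a ketone-rich leachate poor, so the conclusion wouldn't stand.

River organic matter gives about twice the nitrogen-containing signal at 10/2 as at 50/10, for unknown reasons. To see whether biochar follows suit, I'll add 10/2, 2/0.4 and reagent-free vials, acidifying in the hood because of hydrogen cyanide. I'll interpret the dose where that signal and extracted nitrogen peak, and only as a lower bound. If labeling stays weak, I'll try a week's stirring, expecting to recover less carbon.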